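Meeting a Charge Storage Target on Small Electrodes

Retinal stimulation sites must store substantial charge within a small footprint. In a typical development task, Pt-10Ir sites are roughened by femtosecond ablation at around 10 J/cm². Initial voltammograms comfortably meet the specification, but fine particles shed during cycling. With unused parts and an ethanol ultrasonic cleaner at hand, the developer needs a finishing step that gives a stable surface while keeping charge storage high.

Finish such electrodes with CO₂ snow. Clamp the part, angle the jet roughly 30° to the stage, and apply the lightest treatment that lifts the nanoparticles. Judge this from paired micrographs of one location at about 1,000×, 5,000× and 20,000×, watching for lost features up to 2–4 µm.

The ultrasonic cleaner offers similar stability at a greater cost. A single minute can fracture away useful structures reaching 5–10 µm, so charge storage and capacitance generally drop further, although the surface appears undamaged. Support comes only from short saline tests, so confirm the choice by cycling your own parts alongside uncleaned controls.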